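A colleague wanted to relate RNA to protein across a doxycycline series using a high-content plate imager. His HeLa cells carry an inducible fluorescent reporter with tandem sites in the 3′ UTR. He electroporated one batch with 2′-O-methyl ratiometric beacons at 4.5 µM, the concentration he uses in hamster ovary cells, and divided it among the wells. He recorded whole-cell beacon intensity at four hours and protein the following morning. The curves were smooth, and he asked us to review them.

Add cells electroporated without beacon, induce them identically, and compare their expression with that of loaded cells. Use quantitative RT-PCR for mRNA and flow cytometry for protein, at both readout times and at 24 hours.

Every existing well contains probe, so smooth curves cannot show whether it has lifted expression. Such beacons can boost both RNA and protein at around 1.6 µM or higher. Some lines are unaffected, so success in hamster cells does not validate HeLa. Too few lines have been characterized to predict the response.

He should also try doses spanning 0.05-5 µM and determine what share of coding-region single-molecule FISH spots have a beacon partner at 5 hours. That establishes detection only. The plate should be repeated at the lowest dose where this share has leveled off and expression matches the control, with 0.4-0.8 µM as the first candidates.

For intensities, he should remove autofluorescence and compute reporter − (reference × R), where R is unbound probe's reporter-to-reference ratio under identical settings. The result is semiquantitative and needs checking against spot counts.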